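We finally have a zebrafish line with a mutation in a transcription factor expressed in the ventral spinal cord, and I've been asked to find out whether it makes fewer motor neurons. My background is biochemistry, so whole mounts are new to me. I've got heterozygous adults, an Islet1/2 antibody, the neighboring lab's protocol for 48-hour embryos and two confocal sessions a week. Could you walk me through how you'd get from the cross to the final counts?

Incross the heterozygotes, raise embryos at 28.5°C and add 0.003% PTU by 24 hours to block pigment. At 48 hours, dechorionate and fix about 60, expecting 15 mutants.

Follow your neighbors' protocol, especially for permeabilization, and include a no-primary control. After staining, genotype each head and mount its numbered trunk laterally.

Take 20x or 40x stacks through the whole cord at 1 to 2 µm steps, always over the same segments, such as somites 8 to 12. Pilot a few first, including mutants, to check antibody penetration and brightness. The mutation could lower Islet levels, making neurons easy to miss, so if mutant nuclei are faint or scarce, optimize staining and imaging on mutants and use those conditions throughout.

Count ventral nuclei blind in Fiji's Cell Counter, excluding dorsal cells, since Islet also labels Rohon-Beard sensory neurons. Compare about ten embryos per genotype from each of three clutches, using one value per embryo and accounting for clutch. Confirm any reduction with an mnx1 reporter or probe.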